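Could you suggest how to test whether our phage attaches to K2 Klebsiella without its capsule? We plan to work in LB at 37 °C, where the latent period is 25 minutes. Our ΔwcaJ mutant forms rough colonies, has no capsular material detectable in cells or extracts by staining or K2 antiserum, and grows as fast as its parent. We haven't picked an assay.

Whenever one mutation stands for total absence, I ask what might remain, since a little can do a lot. A repressed but hyperactive DNA-moving enzyme, for instance, can still make a bacterial culture die out, probably through leaky expression. In Klebsiella, some rough mutants retain large polysaccharide that probably binds phage and mimics a second receptor. Labs disagree about this, so it needs checking for each strain.

That error requires leftover capsule, though, and your staining and antiserum already supply the check. Use an ordinary adsorption assay with the mutant you have. Match its density to the parent's, add about one phage per hundred cells, and titre free phage at 10 and 20 minutes, before progeny appear. Calculate percent adsorbed as 100 × (1 − free titre / time-matched cell-free titre). You can read reproducible binding to this mutant as capsule-independent.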